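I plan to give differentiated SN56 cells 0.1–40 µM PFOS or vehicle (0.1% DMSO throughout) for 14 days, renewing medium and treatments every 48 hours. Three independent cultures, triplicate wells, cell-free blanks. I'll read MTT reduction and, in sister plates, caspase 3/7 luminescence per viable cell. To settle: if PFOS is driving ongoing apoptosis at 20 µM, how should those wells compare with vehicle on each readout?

Let's start with what each assay counts. MTT roughly tracks the living, metabolically active cells left after 14 days, so it accumulates the losses. Caspase 3/7 captures cells dying around the time we read, and dividing by viable cells stops a depleted well from looking quiet.

Could we miss the caspase signal? A dying cell stays positive for roughly hours, and we discard detached cells every 48 hours, so an early burst would vanish. Ongoing apoptosis, however, keeps supplying new positive cells. Suppose, for illustration, that PFOS kills an extra 5% daily. We then retain about half the vehicle population at day 14, so we haven't run out of cells. With a six-hour caspase window, roughly an extra 1% are positive at any moment, against 0.25–0.5% if background death runs at 1–2% daily. That should show, provided we read all plates at the same interval after feeding.

What about the solvent? At 0.1%, DMSO is about 14 mM, some 700 times the PFOS concentration, and it could conceivably nudge survival or thyroid signalling. But this level is usually tolerated, trouble typically begins around 0.5–1%, and replacing the medium doesn't build it up. Every well gets the same amount, so we would need a substantial interaction with PFOS to overturn the comparison, which is unlikely.

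So at 20 µM we expect lower MTT reduction and higher caspase 3/7 luminescence per viable cell than in vehicle. Raw luminescence may rise less, or even fall if cell loss is heavy, so the per-cell value is the one we compare.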